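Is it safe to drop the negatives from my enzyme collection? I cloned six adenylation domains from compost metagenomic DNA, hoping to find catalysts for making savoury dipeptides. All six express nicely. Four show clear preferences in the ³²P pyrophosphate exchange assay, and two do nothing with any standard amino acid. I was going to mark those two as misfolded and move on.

You have only shown that those two do not make labelled ATP. That takes a backward reaction, which a useful catalyst might scarcely perform. The precedent is slim, and I cannot say how often it applies to compost enzymes, but a forward-only assay lets you check.

Leave the four positives alone and put the other two through your complete panel with hydroxylamine, which intercepts activated amino acids as hydroxamates. Use 300 µL of 75 mM Tris, 15 mM MgCl₂, 10 mM ATP, 150 mM hydroxylamine, 5 mM substrate and 10 µM enzyme, everything adjusted to pH 8. Give it 16 hours at 30 °C. Stop with the same volume of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Pellet the precipitate and read at 540 nm, subtracting a no-enzyme well for every substrate. A hit must clearly beat the well lacking amino acid. If nothing does, misfolding, bad boundaries or a missing substrate become fair suspects.

To verify a hit, weigh a version bearing its own phosphopantetheinylated carrier by intact MS after loading. Offer only about two equivalents of substrate and ATP, as some domains otherwise add several residues where you expect one.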